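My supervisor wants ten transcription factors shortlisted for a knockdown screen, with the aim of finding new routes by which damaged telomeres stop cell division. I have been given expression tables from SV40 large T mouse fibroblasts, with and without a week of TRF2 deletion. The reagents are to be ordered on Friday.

My shortlist depends on whether the familiar route is still working. I cannot call every induced gene p53-independent just because large T is present. It only inhibits the protein, and with uncapping this prolonged I should expect p53 targets to rise. I will first test Hallmark p53 enrichment and see whether Cdkn1a, Mdm2 and Gdf15 increase together. If they do, I will flag candidates that are known p53 targets and add a Trp53 knockout arm. Otherwise, we could spend the whole screen rediscovering p53.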